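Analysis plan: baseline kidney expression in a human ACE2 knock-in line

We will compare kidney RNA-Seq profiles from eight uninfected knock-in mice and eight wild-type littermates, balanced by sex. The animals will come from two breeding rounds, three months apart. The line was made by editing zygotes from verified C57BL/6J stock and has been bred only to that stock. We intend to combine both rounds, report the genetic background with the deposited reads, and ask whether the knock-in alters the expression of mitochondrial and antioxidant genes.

Background will be assigned from the pedigree. That would be unsafe for a line with mixed founders. Jackson-derived K18-hACE2 mice, which began on C57BL/6J × SJL/J, can carry an intact copy of the mitochondrial redox gene Nnt, and a whole cohort can express the exon 9 that C57BL/6J lacks. Such mice need their genotype established before they are labeled or pooled.

Our line also carries human ACE2, but it was made and kept entirely on verified C57BL/6J. No other strain has had an opportunity to contribute an intact allele, so the deletion can be assumed without an additional assay.

The analysis will proceed as follows.

1. We will record each animal's knock-in genotype, sex, litter and breeding round, and include both genotypes in each round and library batch.
2. We will assess read quality, trim adapters where needed, and quantify expression against a mouse reference supplemented with the human ACE2 insert.
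3. We will check sample identity using human ACE2 and sex-specific transcripts, and resolve any mismatches against the colony records.
4. We will remove genes with too few counts to test, normalize the libraries, and inspect a principal component plot for outliers and batch structure.
5. We will fit one count model to all animals, with terms for breeding round, sex and knock-in genotype, and test the knock-in term at a false discovery rate of 5%.
6. We will test mitochondrial and antioxidant gene sets on the ranked results, interpreting changes as effects of the knock-in in mice that all lack functional NNT.

Both rounds will enter the combined analysis, and the reads will be deposited with the background given as C57BL/6J.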